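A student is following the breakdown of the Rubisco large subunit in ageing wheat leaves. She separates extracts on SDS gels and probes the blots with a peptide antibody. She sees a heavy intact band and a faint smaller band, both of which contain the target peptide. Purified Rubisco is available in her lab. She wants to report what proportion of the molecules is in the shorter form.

**Does the faint band mean that the fragment is scarce?**

It need not. Even denatured forms sharing an epitope can blot with very unequal efficiency. Support for this comes from one protein, so Rubisco needs testing.

**What should she measure?**

She should stain and blot equal loads of a purified digest containing that fragment, within linear ranges. Coomassie intensity divided by sequence mass approximates relative moles. Blot intensity divided by those moles gives each form's efficiency.

**How does she obtain the proportion?**

After confirming the efficiencies in spiked, denatured leaf extract, she divides each band by its efficiency and takes the fragment's share of the corrected total.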